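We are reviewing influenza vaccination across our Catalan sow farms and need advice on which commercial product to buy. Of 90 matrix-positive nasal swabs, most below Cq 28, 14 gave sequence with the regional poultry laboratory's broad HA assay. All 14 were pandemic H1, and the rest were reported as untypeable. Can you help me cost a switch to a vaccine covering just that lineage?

Most of your strong positives went untyped, which suggests that the poultry assay's primers fit your viruses poorly. Other lineages could dominate those failures, so postpone the switch. Have the extracts retested with pooled pairs, one each for regional avian-like H1, human-like H1, pandemic H1 and H3, and sequence the 180–230-base cleavage-site products. If labels suffice, use lineage-specific RT-qPCR first and sequence its dropouts. Mismatch remains unproven, so include controls for every lineage. Then cost vaccines against each farm's revised results.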